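When a blocker disturbs two processes that feed one measurement, subtraction charges both to its named target.

Consider calcium entering a neuron's branches during a voltage spike. Blockers of T-type calcium channels also shrink the spike, which should open fewer channels of other types. The fall in calcium therefore probably exaggerates the T-type share. Any single-drug subtraction is open to this error.

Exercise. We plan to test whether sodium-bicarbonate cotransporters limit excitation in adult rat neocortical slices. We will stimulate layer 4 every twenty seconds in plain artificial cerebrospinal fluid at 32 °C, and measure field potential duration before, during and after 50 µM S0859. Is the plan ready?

Solution. One drug is being asked to isolate one contributor to a composite signal. Field duration corresponds to the calcium signal, and synaptic inhibition to the spike that also shapes it. If the drug weakens inhibition, responses should lengthen, and transporters will get undeserved credit.

In hippocampal culture, 50 µM S0859 can abolish postsynaptic GABA-A responses within minutes, sparing glutamatergic currents. Potency in slices is unestablished, so check first. In tetrodotoxin, puff 30 µM isoguvacine, a GABA-A agonist, onto patched neurons before and during treatment. Fit current against voltage, and see whether the slope falls more than with vehicle. Credit transporters only if that conductance survives and an independent manipulation, such as knockdown, also lengthens the response.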